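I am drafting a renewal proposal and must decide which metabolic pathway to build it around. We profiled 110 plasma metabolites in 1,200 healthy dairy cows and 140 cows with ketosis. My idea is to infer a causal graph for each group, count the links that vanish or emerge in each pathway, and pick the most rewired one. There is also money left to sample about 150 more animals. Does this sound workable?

It can work, but raw counts could favor whichever pathway has many weak links, since those surface among 1,200 cows and go undetected among 140.

First, spend the remaining money on ketotic cows, because the smaller group limits the comparison.

Next, bootstrap each group at its own full size, fitting a graph every time. Score vanished links as healthy edge frequency minus ketotic edge frequency. Resist trimming the healthy herd for this count. You would suppress false losses, but usually sacrifice more in real ones.

For emerging links, change the reference. Repeatedly draw healthy subsets, without replacement, as large as the ketotic group. Subtract their edge frequency from the ketotic bootstrap frequency. This costs no power in the sick animals and generally preserves or improves AUROC.

Finally, simulate plausible network pairs at your final sample sizes, choose an F1-maximizing cutoff for each direction, and tally the passing links by pathway. Keep the two tallies separate. Be cautious if your winner rests entirely on vanished links, as weak shared ones can still pass.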